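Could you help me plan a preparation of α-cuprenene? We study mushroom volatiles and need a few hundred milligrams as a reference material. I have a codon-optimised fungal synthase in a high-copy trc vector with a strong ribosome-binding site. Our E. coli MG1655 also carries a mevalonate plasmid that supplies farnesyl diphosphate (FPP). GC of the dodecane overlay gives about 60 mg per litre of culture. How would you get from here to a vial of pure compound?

I would revisit synthase expression before adding flasks. Good codons, many gene copies and a strong ribosome-binding site do not ensure that trc delivers enough enzyme. Any FPP left waiting inhibits mevalonate kinase, so more synthase probably improves both conversion and supply.

1. Clone the synthase by itself behind T7 on a higher-copy ColE1-type plasmid. Use MG1655(DE3), because your current host lacks T7 RNA polymerase. This is the change to prioritise.
2. Carry the route to FPP on a medium-copy p15A plasmid with a moderate promoter such as lacUV5.
3. Put your trc construct into that same host with that same upstream plasmid. A threefold gain is possible, but so is a marginal one. The evidence is limited to a few bacterial and plant enzymes, so your fungal enzyme needs this control.
4. Compare the pair at several IPTG concentrations before adjusting the medium. IPTG induces both plasmids and cannot balance them independently.
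5. Sample at 24, 48 and 72 hours. Titre equals overlay concentration times overlay volume divided by aqueous volume, with the overlay volume corrected for evaporation.
6. If you can, assay soluble synthase and intracellular FPP. More enzyme, less FPP and more product together indicate that synthase was limiting. Persistently high FPP calls for a look at folding or slow catalysis. Low FPP without a gain points towards precursor supply or expression burden.
7. Grow the better strain in quarter-filled flasks of Terrific Broth with 4% glycerol. Add one-fifth volume of nonane, which is much easier to remove than dodecane, and incubate at 30°C for 72 hours after induction. Treat these as workable starting conditions.
8. Dry the overlay, evaporate it under reduced pressure, and purify the residue on silica with hexanes.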